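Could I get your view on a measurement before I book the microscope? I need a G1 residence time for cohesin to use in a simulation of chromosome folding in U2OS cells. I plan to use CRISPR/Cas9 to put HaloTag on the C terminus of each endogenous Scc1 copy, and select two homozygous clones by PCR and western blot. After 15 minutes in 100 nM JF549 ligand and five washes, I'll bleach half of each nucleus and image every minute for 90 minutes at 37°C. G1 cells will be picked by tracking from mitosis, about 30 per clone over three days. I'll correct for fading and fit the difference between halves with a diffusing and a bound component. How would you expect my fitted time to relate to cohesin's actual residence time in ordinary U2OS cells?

The first thing I'd weigh is the tag, since Scc1 forms part of the gate through which Wapl releases cohesin. That gate involves its N terminus, though, and C-terminal fusions are generally functional. With every copy tagged, normal growth and protein levels would argue against a serious defect. They can't exclude a modest kinetic change, and both clones would share it, but a severalfold slowing should tend to produce thread-like cohesin axes, as Wapl depletion does. I see little reason to expect that.

I'd also consider whether rebinding makes recovery slower than release. With a rough free diffusion coefficient of 1 µm²/s and about half the cohesin unbound, mixing across the nucleus takes a minute or two. That is well below the expected binding time of tens of minutes, so the slow decay should mainly report dissociation. Your one-minute frames will define the diffusing component poorly, but that hardly affects the slow one.

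Finally, bound cohesin isn't entirely uniform. Brief encounters will merge with your fast component, while any minority bound for hours will appear as a plateau. That minority would have to be substantial to distort the main time constant badly, and 90 minutes should reveal it as a persistent difference between the halves. Tracking from mitosis keeps out the large, stable cohesive pool that arises in S phase.

I would book the microscope. Your fitted time should be a good estimate of the residence time of the main chromatin-bound G1 population in ordinary U2OS cells, probably around 15 to 30 minutes as a rough expectation, without a large systematic bias. Give the simulation the exponential time constant, 1/koff, or divide the half-time by 0.693 if that is what your software reports.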